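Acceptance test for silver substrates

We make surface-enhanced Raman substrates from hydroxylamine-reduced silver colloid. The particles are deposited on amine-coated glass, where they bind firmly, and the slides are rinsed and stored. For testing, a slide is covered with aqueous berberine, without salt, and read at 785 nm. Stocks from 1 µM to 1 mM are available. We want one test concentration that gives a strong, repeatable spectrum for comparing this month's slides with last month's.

Use a concentration that saturates the surface, starting with 10 µM berberine. Excess berberine costs signal when it must itself aggregate a free colloid, because the dose then decides which clusters form. These particles are already bound to glass, so their arrangement is fixed and the signal should rise with coverage and level off.

1. Cover each slide with the same volume of solution and wait until the signal is steady. This keeps differences in adsorption time out of the comparison.
2. On first setting up the test, also measure a slide at 30 µM. Similar intensity confirms saturation. If it is clearly higher, raise the dose until the signal levels off, since small pipetting errors matter least there.
3. Collect spectra from about ten positions with fixed power and exposure, because deposited silver varies from spot to spot.
4. Subtract the baseline and integrate 1242-1308 cm⁻¹, since an area is less sensitive to noise than a single point.
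5. Compare the means and spreads of the two batches at the same concentration, so that differences reflect the slides.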